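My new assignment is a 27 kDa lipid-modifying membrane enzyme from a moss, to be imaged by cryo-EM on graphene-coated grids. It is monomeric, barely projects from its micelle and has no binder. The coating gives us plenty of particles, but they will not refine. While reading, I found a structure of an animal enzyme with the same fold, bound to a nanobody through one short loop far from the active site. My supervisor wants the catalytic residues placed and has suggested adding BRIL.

Graphene supplies particles, but I still need something rigid to align them on. BRIL would add mass through junctions that may flex, leaving a crisp Fab and a smeared enzyme. The animal enzyme offers a better first attempt, because I can transplant its epitope.

I must establish that the matching moss loop has a similar length, varies among orthologs and can be mutated harmlessly. Then I will overlay the models and replace the entire epitope segment, joining at matching backbone positions with no linkers or register shift. Neighboring residues that brace the loop or contact the nanobody must match the donor too.

The nanobody alone is small. Copying the Fab-contacting framework positions from TC-Nb4, while sparing antigen contacts, should let it bind the universal Fab, NabFab. I will add the anti-Fab elbow nanobody and confirm that all four components coelute.

This approach is unproven outside the carrier fold, so expression, catalysis and pilot density in the enzyme's helices will decide whether I continue or return to BRIL. I will not treat the borrowed loop as native.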